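Etched tooth enamel, coated with a peptide that guides crystal growth, can regrow orderly mineral in artificial saliva. A strongly supersaturated bath ought to work faster, yet it can leave disordered deposits on coated and bare teeth alike, probably because mineral precipitates spontaneously. A capable coating then looks useless.

Certain peptide fibres stiffen gels when light links their molecules together. Acidifying them forces stronger assembly, but can give less linking than a runny neutral solution does, probably because the packing no longer suits the reaction. In both cases, useful product peaks short of the most forceful condition.

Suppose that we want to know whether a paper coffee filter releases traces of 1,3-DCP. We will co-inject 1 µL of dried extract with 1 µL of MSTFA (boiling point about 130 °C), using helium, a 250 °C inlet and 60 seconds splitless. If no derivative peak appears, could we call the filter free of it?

The conclusion rests on a product formed under one severe condition. Severity can favour a competing process, so an absent product may say more about the condition than about the sample.

Inlet heat corresponds to the rich bath or the acid, and the silyl derivative to the ordered mineral or linked fibres, although the mechanisms differ. Here the volatile MSTFA is probably swept from the liner before it finishes reacting. A small peak could vanish, and a contaminated filter would pass.

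Choose the inlet temperature to retain the reagent. Chloropropanol response can peak near 100 °C, below MSTFA's boiling point, though apparent yields are still only about 35–45%. Starting at 60 °C and ramping at 2 °C/s to 250 °C, with 120 seconds splitless, can give roughly 50–85%. Laboratories' results are mixed, so compare peak areas at 70, 100, 150 and 250 °C. Report "not detected" only once filter extract spiked at the reporting limit gives a clear peak.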